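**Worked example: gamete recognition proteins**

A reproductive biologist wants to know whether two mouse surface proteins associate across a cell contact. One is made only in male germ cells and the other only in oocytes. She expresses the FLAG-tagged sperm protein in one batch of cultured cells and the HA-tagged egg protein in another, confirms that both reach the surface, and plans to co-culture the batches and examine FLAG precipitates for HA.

Her design is appropriate. Expressing proteins separately can hide a complex when the bait needs a copy of its partner in its own membrane, a concern for proteins that naturally share a cell. These two approach each other on different gametes, so one protein per population matches the real encounter.

She should co-culture as planned, precipitate FLAG and divide HA signal by recovered bait. Association is supported if that ratio exceeds those from empty-vector neighbours and from lysates combined after separate growth, with nothing recovered when bait is omitted.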